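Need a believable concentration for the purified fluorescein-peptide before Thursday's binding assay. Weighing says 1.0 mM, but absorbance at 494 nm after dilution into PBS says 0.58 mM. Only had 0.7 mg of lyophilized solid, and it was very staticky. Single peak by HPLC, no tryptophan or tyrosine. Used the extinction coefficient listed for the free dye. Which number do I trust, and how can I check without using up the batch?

I'd trust the absorbance and use 0.58 mM for now. Weighing 0.7 mg of staticky solid is unreliable, and lyophilized peptide is often only 60 to 80% peptide by weight. The rest is water and counterions, which the HPLC trace won't show.

The absorbance could read somewhat low, though. Fluorescein isn't fully deprotonated at pH 7.4, which costs roughly 10%, and conjugation can lower its extinction coefficient. The true value may be nearer 0.65 to 0.7 mM.

To check, I'd spin the stock and dilute 2 µL into 198 µL of pH 9 borate or carbonate, in duplicate, using low-binding tubes. Then I'd scan 400 to 600 nm and use the peak, expecting about 0.4 to 0.5 in a 1 cm microcuvette. Typical coefficients are about 68,000 M⁻¹ cm⁻¹ for FITC conjugates and 75,000 to 80,000 for FAM. A modest rise over PBS is the pH effect, and that's the number to use on Thursday. A pronounced short-wavelength shoulder or disagreeing duplicates would suggest aggregation or sticking, so I'd repeat with 0.1% SDS.

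If absolute accuracy matters, amino acid analysis needs only a few nanomoles, though it may not be back in time. If the peptide is a tracer held well below the Kd, a 20% error will barely affect the fit.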